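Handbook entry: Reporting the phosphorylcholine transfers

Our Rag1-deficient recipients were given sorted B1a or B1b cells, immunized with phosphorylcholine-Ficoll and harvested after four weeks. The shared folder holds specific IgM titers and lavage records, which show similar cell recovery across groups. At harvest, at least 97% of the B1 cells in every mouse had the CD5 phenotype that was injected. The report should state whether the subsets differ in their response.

1. Read the harvest phenotypes first. Group comparisons mislead when B1a recipients come to carry substantial B1b populations. Laboratories differ on whether this happens, so check each cohort. These mice kept their sorted phenotype, so the group labels are accurate.
2. Compare log titers between groups with Welch's t-test, treating each mouse as one observation. No adjustment for mixing is needed.
3. Report the ratio of geometric means with its confidence interval, which conveys the size and uncertainty of the subset difference.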